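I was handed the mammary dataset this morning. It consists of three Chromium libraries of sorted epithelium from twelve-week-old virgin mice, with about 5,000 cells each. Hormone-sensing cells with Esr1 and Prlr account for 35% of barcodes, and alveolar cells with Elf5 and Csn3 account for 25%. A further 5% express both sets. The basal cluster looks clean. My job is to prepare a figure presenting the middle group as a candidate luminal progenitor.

Before drawing anything, I need to know whether each of those barcodes is one cell. Loading predicts about 4% doublets, but that covers only chance encounters. Luminal neighbors share tight junctions and can stay paired through sorting. The clean basal cluster tells me little, since pairs concentrate among the types that remain attached.

Dividing the mixed fraction by twice the product of the parent fractions gives 0.05 / (2 × 0.35 × 0.25), or about 29% doublets overall. That assumes random pairing and may overshoot, but it is plausible for digested epithelium.

I will cluster each library separately and protect Mki67-positive cycling cells. Next I will average the two parents' mean normalized profiles and see whether the middle group matches that blend at a correlation of at least 0.99, better than either parent. If it also exceeds both in UMIs and genes, has no private markers, and attracts DoubletFinder calls (20% expected, pN = 0.25, pK swept), I will remove it as putative doublets. If it survives, the progenitor figure still waits for staining in sections.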